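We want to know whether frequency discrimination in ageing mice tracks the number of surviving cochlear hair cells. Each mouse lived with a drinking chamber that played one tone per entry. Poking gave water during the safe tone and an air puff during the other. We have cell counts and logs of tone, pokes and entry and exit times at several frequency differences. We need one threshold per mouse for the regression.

Such logs arise from two kinds of entry: attempts to drink, and brief passes that lack a poke whatever the tone. Let passes make up a fraction u. If a mouse seeking water withholds with probability h on punished visits and f on safe visits, the observed rates are

H = u + (1 − u)h and F = u + (1 − u)f.

Both move toward one, shrinking d′ = z(H) − z(F), where z is the inverse normal cumulative distribution. With u = 0.2, an unbiased d′ of 1 becomes about 0.8. The threshold, where d′ crosses 1, therefore rises with u, and your regression could confuse restlessness with hearing loss.

To approach h and f, remove the passes. Plot safe-visit durations with and without pokes, preferably from before conditioning. Before scoring, choose a cutoff covering the brief peak, below which almost nobody pokes. Drop all shorter visits, for both tones and either response. If there is no distinct peak, drop nothing.

This derivation assumes that passes ignore the tone, but some quick exits are real avoidance. Compare the fractions excluded for each tone, and report thresholds and regression both with and without exclusion.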